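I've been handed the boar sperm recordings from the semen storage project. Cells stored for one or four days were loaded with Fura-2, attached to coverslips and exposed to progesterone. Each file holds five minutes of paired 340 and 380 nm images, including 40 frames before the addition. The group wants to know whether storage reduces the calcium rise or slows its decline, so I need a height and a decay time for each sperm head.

Fura-2's two signals can fade at different rates, so their ratio can move while calcium stays constant. If I just subtract a resting value, a sinking ratio will give me smaller peaks and faster recoveries, and a climbing one will do the reverse. I could mistake either for an effect of storage. This is my order of work.

1. I'll confirm that illumination was unchanged and that the 40 early frames are quiet. Spontaneous activity, or too brief a baseline, would make correction unreliable.

2. I'll align the images, subtract background, calculate ratios and average over the cell-covered area to reduce noise.

3. For each file, I'll fit D(t) = a·exp(−bt) to that average before progesterone, letting b be positive or negative. This choice of window matters most. Calcium may well be elevated at five minutes, so including the last frames would remove real response.

4. I'll extend D to the end. If the projected change is negligible beside my smallest response, I can skip correction. Otherwise each cell's ratio becomes Rc(t) = R(t)·D(0)/D(t), since fading acts multiplicatively.

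5. Next I'll average each cell's corrected resting values, dropping any beyond two standard deviations, and subtract that mean.

6. I'll find the peak A at time tp and fit the decline with A·exp[−(t − tp)/τ]. That gives the rate constant 1/τ and the initial recovery rate A/τ. The model is approximate, so I'll look at the residuals. A plateau may need an added constant, which is no substitute for step 4.

Before comparing storage times, I want to see level baselines, and nonresponders that stay level to the last frame. I'll also move b through its uncertainty and watch A and τ. Sperm heads are small, and I shouldn't trust a long τ from a dim or barely responding one.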